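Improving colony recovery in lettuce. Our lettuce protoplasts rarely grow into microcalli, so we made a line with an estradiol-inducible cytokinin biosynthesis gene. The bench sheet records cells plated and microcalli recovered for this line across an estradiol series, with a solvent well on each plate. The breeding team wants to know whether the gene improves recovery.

1. Compare the line with identically treated wild-type lettuce at each dose, especially zero. Background expression may already improve recovery, making a useful gene look useless against its own solvent well.
2. Prepare both genotypes together on three occasions, matching density and solvent, because preparations vary. Analyze microcalli per cell plated, with occasion as a block and multiplicity correction.
3. Try induction both at plating and shortly before your cells divide. Limited Arabidopsis evidence favors waiting, so check it in lettuce.
4. Confirm any inducer-free gain by RT-qPCR and a second line, since insertion effects can imitate leakage.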